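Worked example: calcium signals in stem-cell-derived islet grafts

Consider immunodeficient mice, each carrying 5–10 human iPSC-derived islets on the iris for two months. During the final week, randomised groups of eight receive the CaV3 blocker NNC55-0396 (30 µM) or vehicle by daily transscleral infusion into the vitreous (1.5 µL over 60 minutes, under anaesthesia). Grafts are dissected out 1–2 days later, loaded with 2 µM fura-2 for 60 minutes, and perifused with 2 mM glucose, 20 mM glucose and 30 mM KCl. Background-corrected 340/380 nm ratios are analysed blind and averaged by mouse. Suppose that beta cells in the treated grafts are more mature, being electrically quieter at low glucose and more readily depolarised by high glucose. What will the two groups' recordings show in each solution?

The 340/380 ratio rises with cytosolic calcium, which in beta cells largely follows voltage-gated calcium entry. At 2 mM glucose, mature cells keep their KATP channels open and stay hyperpolarised, whereas immature cells often fire spontaneously. At 20 mM, metabolism closes those channels, and cells that depolarise more readily admit more calcium. KCl depolarises the membrane directly, bypassing glucose sensing.

Could the infusion instead produce differences through blood supply or graft survival? Iris grafts vascularise within roughly the first month, well before treatment starts, and both groups undergo the same infusions and anaesthesia. During recording, the perifusate supplies glucose and oxygen, and the ratio is largely independent of how much living tissue takes up dye. Drug-induced injury would tend to raise resting calcium and weaken responses to both stimuli, which is unlike the pattern maturation produces. These possibilities therefore do not change the prediction.

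In 2 mM glucose, treated grafts will show a lower, steadier ratio with fewer spontaneous transients than vehicle grafts. In 20 mM glucose, they will show a larger rise above baseline, possibly with clearer oscillations, while vehicle grafts respond more weakly from their already active baseline. In 30 mM KCl, both groups will rise promptly to broadly similar peaks, although the treated increment may be slightly larger because it starts lower. The glucose response will thus be a greater fraction of the KCl response in treated grafts.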